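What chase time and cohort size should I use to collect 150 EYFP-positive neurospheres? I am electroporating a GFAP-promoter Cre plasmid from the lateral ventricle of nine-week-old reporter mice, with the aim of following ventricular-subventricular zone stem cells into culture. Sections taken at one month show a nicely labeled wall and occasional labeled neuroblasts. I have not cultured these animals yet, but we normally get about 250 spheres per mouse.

Most people would multiply sphere yield by transfection efficiency and allow a long chase. That predicts several percent labeled spheres, but you should expect approximately zero, even after eight weeks and with normal total yield.

The likely reason is that delivery from the adult ventricle selects cells in the ependymal layer and misses the sphere-forming lineage. Swapping GFAP for Nestin or CAG does not help. The labeled population makes a few neurons, so your neuroblasts do not show that you reached sphere-forming cells.

1. Give tamoxifen to GFAP-CreERT2 reporter mice, accepting that deeper astrocytes also recombine. This is the change that matters most. For culture-only questions, transfect sphere cells directly. Keep electroporation for studying ventricle-contacting cells.

2. Pilot about three mice per method, using tamoxifen induction as the positive control. Check sections from parallel electroporated animals to rule out failed delivery.

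3. Fix a sphere size threshold in advance and count small clusters separately. Electroporated cells stall at 5-10 cells, in clusters that appear within a week, peak around two weeks and are nearly gone by four.

4. Passage apparent positives to test self-renewal. The small clusters disappear, and longer feeding, FGF2 or LIF will not rescue them.

5. Calculate p, the labeled fraction of full-sized spheres. You need 150/(p × 250) mice, so a hypothetical p of 0.2 would mean three. If none of N spheres is labeled, the approximate 95% upper bound on p is 3/N, ignoring variation between animals. In that case, change methods instead of adding mice.

The evidence is limited to small groups of young adults and one electroporation protocol, so let your pilot check it in your hands. Rare late contributions remain possible, and quiescent stem cells that escape electroporation may still make spheres. Do not extend this advice to embryos, neonates, viral delivery or spinal cord.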